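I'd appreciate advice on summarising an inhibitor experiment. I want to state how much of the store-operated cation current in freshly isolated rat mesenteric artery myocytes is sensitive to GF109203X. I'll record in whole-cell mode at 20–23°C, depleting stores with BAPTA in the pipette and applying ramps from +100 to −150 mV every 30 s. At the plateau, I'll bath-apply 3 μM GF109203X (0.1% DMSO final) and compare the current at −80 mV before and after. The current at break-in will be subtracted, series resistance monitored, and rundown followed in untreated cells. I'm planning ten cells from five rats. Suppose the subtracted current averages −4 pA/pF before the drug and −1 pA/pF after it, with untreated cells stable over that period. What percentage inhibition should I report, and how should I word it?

Let's put the two numbers on the board. With the break-in current subtracted, we have −4 pA/pF before the drug and −1 pA/pF after it. We have lost 3 of the original 4, and the stable untreated cells give us no reason to correct for rundown.

Now we should ask whether the solvent could be responsible, since untreated cells don't see DMSO. At 0.1%, we have roughly 14 mM, which adds about 5% to the bath osmolarity, and it crosses membranes quickly enough that any osmotic effect is brief. To change our conclusion, it would have to remove a substantial part of the current by itself. This concentration is usually close to inert in such recordings, so that is unlikely. Including DMSO in the time controls would be an easy refinement, but we needn't discount the result.

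Next we can look at the subtraction. We are assuming that the break-in current stays constant and is unaffected by the drug. If the drug also blocked some resting current, we would overestimate inhibition, with each 0.2 pA/pF adding five percentage points. That could trim the figure, but it would take a large drug-sensitive resting current to explain a fall of 3 pA/pF, and nothing here points to one. Because BAPTA needs time to diffuse in and deplete the stores, the first ramp is a reasonable baseline.

So we report about 75% inhibition. For the final figure, we calculate each cell's percentage and average within rats, which may differ slightly from the ratio of the means. We could write: "GF109203X (3 μM) inhibited the store-operated cation current at −80 mV by approximately 75%, from −4 to −1 pA/pF after subtraction of the break-in current (ten cells from five rats), while the current in untreated cells remained stable over the same period."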